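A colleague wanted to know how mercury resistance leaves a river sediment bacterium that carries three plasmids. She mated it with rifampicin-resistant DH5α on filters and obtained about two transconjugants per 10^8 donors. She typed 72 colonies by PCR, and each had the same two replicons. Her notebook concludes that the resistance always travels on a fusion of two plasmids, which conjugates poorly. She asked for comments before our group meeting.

Neither conclusion follows yet. Transfer this rare can select rearrangements, and the recipient may decide which appear, even among recA⁻ E. coli. She should mate the same donor cultures with counterselectable DH5α, HB101 and a non-K-12 strain, typing 24 colonies apiece. Laboratories disagree about this effect, so she should check by comparing the three tallies.

Next, she should transform each product into one plasmid-free host and re-mate into a common recipient and its original one. A large frequency increase would suggest that the product forms rarely but conjugates well.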